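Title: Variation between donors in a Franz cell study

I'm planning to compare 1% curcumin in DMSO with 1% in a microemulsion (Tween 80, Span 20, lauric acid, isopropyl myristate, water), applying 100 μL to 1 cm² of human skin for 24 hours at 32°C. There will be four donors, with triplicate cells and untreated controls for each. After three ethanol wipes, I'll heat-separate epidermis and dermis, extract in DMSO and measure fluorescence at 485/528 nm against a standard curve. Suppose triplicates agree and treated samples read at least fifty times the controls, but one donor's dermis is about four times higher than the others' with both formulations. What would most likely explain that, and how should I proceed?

I start with what a Franz cell comparison relies on, which is a reasonably uniform membrane with an intact barrier. Synthetic membranes provide that, but human skin varies with anatomical site, age, follicle density and storage. Severalfold differences in permeation between donors are ordinary. Agreeing triplicates and a similar rise with both formulations point me towards something shared by that donor's tissue, rather than a leaking cell or dosing error.

Could the vehicles be producing the signal? Untreated controls don't strictly test that, and DMSO or surfactants might change what is extracted from skin. However, none of these ingredients should fluoresce strongly at 485/528 nm, and they would have to raise the background by tens of times to matter. Two very different vehicles doing so to the same extent in one donor is implausible, so I would dismiss this explanation.

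The method also assumes that heat separation is clean and that dermal samples are comparable. Curcumin is lipophilic and tends to concentrate in the outer skin, so a little retained epidermis could inflate the dermal reading. I would expect that to be patchy across six pieces, making it less likely given the close triplicates. Thicker dermis could hold more curcumin, but a fourfold effect would probably require an obvious difference in thickness.

The likeliest explanation is that this donor's skin really is more permeable, whether naturally or through its handling before the experiment. I would measure electrical resistance or transepidermal water loss before dosing, record thickness, site and storage history, and inspect the separation. Keep the donor unless the skin fails a preset integrity criterion. Then compare formulations within each donor, using log ratios of the triplicate means with four donors as the sample size, and show each pair. A fourfold factor common to both formulations cancels in that ratio, so your comparison remains valid.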